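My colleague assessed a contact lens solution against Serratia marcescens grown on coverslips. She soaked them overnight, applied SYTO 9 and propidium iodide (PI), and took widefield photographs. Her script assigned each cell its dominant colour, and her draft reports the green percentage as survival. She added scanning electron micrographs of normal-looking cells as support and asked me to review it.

The draft claims more than the images show. Its green percentage should read "at most this many imaged cells survived", and its red percentage "at least this many were damaged". Some SYTO 9 binds near the membrane and resists replacement by PI. Damaged cells that have seemingly shed their nucleic acids can thus persist as green outlines, indistinguishable from live cells in widefield. The electron micrographs do not settle this, since even PI-positive cells often look normal.

The main revision is to inspect the green population at higher resolution, ideally by structured illumination, alongside untreated and killed controls. Dominant colour hides double staining, so she should record where each dye sits. Only green interiors without PI count as intact. Red interiors and hollow outlines both count as damaged, and all three classes belong in the denominator. Any statement about survival also needs plating.

She should verify the effect in Serratia before assuming it, as support comes mostly from one Staphylococcus aureus strain and other groups' results are mixed. If she often finds red shells enclosing green interiors, extracellular nucleic acids may be inflating the red count, and both proposed limits must go.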